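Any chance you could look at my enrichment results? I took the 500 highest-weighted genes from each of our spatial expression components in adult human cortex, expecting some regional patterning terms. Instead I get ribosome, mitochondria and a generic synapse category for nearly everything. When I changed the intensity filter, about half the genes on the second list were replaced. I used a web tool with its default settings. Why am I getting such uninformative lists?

The likeliest cause is the background. Most web tools compare your list against the whole genome, but your genes had to be well expressed in cortex to enter the analysis. Almost any sample of them will be enriched for ribosome, mitochondria and synapse. Rerun with a custom background containing only the genes that went into the fit. As a quick check, submit 500 random genes from that set under the old defaults. If the same terms appear, you have your explanation.

Next, check how you ranked the genes. Absolute weights mix opposite ends of a gradient, so test the positive and negative ends separately. If you didn't standardize genes before fitting, the weights may also favor abundant or highly variable ones. Plot weight against mean expression, and refit with z-scored genes if they track each other.

If those terms persist, a component may be following tissue quality, to which ribosomal and mitochondrial transcripts are sensitive. Compare sample scores with RNA integrity, donor and batch, and correct for any that dominate. Some of this signal can be real, because neuronal density and metabolism vary across cortex.

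The turnover in your second list could just reflect many similar weights near the cutoff. Correlate the full weights for shared genes between filter settings, checking for sign flips and swapped components. Above about 0.9, blame the cutoff or the removed genes. If agreement is poor, keep genes with consistent patterns across donors and refit before interpreting that component.

For the next run, I'd use fgsea on the full signed ranking, with sets of 15 to 500 genes. Confirm the main hits by refitting on spatially matched null data, since coexpression makes ordinary enrichment p-values optimistic. Patterning terms may still be absent, because those annotations mostly describe embryonic development. Adult cortical gradients often read more clearly against cell type and layer markers, so try those too, along with a short curated list of patterning genes.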